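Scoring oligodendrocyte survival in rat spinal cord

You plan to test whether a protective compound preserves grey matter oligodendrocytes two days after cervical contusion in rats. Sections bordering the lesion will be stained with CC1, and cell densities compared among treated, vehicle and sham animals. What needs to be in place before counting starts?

Find out whether neurons stain in your injured tissue. In female mice, grey matter neurons give a CC1 signal 24 hours after moderate thoracic contusion, 0.5 to 1 mm rostral to the epicenter. Whether this extends to rats at two days is not established, but if it does, neurons would pass for surviving oligodendrocytes. Clean shams would not reveal it.

Co-stain injured and sham sections with CC1 and a non-mouse NeuN antibody, at the time and distance you will analyse. Injury can fade NeuN, so look also for large cell bodies with pale nuclei. On neighbouring sections, leave out only CC1, with secondaries and exposure unchanged.

The staining passes if neurons are CC1-negative, small glia are clearly labelled and the omission control is blank in the CC1 channel. In that case, count as usual.

If neurons stain, also require SOX10, detected with a non-mouse antibody, which ought to exclude them. Claim only lineage identity if signal survives omission. Tabulate grey and white matter separately, and after any failed check, list unconfirmed grey matter cells as unresolved and possibly neuronal.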